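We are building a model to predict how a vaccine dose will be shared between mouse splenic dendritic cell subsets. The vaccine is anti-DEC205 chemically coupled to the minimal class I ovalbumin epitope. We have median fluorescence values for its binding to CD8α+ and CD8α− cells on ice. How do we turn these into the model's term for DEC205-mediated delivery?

Both antibody and peptide can attach to cells, even cold. Fluorescence therefore combines background, receptor binding and peptide binding, so subtracting background alone overstates DEC205's contribution. Competition separates the routes. Fifteen minutes before a subsaturating stain, add 100 µg/ml unlabelled antibody, 15 µM free peptide, or both. For each subset, the fraction removed is (unblocked − blocked)/(unblocked − background). Routes can overlap, so fractions need not total one. If free peptide also suppresses an equally loaded isotype conjugate, rebuild as a full-length antigen fusion. Calibrate delivery against uptake in vivo.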